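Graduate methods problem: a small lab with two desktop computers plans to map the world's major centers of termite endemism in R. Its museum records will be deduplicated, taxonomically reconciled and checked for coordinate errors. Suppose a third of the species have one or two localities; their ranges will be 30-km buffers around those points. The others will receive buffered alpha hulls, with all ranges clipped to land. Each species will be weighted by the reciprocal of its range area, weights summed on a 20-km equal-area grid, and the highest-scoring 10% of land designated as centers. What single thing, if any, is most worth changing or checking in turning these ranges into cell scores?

About 150 million km² of land gives roughly 375,000 cells of 400 km², so the centers will occupy about 37,500 cells. With approximately 3,000 termite species, adding one range at a time is well within a desktop's capacity. Resolution is also broadly adequate, since a 30-km buffer covers about 2,830 km², or seven cells. Small clipped island ranges could miss every cell midpoint, but that affects little of the total area.

The larger issue is how one species' weight compares with the cutoff. A single-locality species contributes 1/2,830, or about 0.00035, to each cell it covers. Every species, whatever its range, contributes about 1/400 when summed over its cells, so all the scores on the map total about 7.5. Even if that entire total fell evenly within the top 37,500 cells, the cutoff could be only 0.0002. In practice it will be lower, and lower still if the records include fewer species.

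One single-locality species is therefore enough to make its surroundings a center, with no other termite present. A species with two separate localities contributes about 0.00018 and will almost certainly do the same. A thousand such species could cover 7,000 to 14,000 cells before overlap and clipping, roughly a fifth to over a third of the designated area. Some will be true narrow endemics, but termites are unevenly collected, and many will simply be poorly known. Cleaning names and coordinates cannot distinguish these cases.

There is thus a substantial risk that the assumed buffer turns isolated collecting sites into major centers. The thing most worth checking is the weight given to these sparsely recorded species. The scores should be recomputed with their buffers enlarged to, say, 100 km, which cuts a single-locality weight about elevenfold, and only regions that persist in both maps should be reported as major centers.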